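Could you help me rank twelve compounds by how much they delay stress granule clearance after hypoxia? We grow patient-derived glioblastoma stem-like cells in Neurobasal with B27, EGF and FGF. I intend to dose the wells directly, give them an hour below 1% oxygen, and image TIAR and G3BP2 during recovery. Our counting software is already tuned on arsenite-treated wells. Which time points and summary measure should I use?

First make sure there will be granules to clear. Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent their induction by hypoxia even when arsenite works. Your vehicle wells could start nearly empty, leaving no clearance curve for comparison. Antioxidant-free B27 would not remove the pyruvate.

1. One hour before hypoxia, rinse into serum-free, high-glucose DMEM with glutamine and no pyruvate. Add compounds or vehicle then, including in matched normoxic wells.
2. Withdraw half the medium, flush for ten minutes, and expose for an hour in total. Most cells may now respond.
3. Fix separate plates immediately and after 15, 30, 60 and 120 minutes of recovery. Score at least 100 cells per condition in triplicate.
4. Divide each percentage of granule-positive cells by its time-zero value and rank by area under that curve. Flag compounds that alter initial induction. Vehicle granules should dissolve within about half an hour.

Support for the pyruvate effect is limited, so before screening, compare growth medium with the DMEM, both with and without 1 mM pyruvate, under hypoxia and normoxia.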